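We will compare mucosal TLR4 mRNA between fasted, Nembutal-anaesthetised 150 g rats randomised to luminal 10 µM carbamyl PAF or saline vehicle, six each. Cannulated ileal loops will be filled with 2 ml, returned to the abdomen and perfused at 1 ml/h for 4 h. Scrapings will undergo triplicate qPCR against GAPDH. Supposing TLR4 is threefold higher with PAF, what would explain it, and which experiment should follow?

A threefold rise corresponds to about 1.6 cycles after normalisation, well beyond the usual scatter of qPCR triplicates. We will average those triplicates and compare ΔCt values with six rats per group.

Cannulation, distension and four hours of perfusion could themselves inflame the loop and raise TLR4. To produce this difference, however, they would have to be consistently harsher in the PAF group. The rats are randomised and receive the same anaesthesia, surgery, fill volume and flow, so any procedural rise is already in the saline baseline. The excess is attributable to PAF.

Carbamyl PAF resists breakdown by PAF acetylhydrolase and can therefore give sustained stimulation of the PAF receptor, which intestinal epithelium expresses. Four hours is ample for receptor signalling, plausibly through NF-κB or STAT3, to increase a transcript. The next step is to test that receptor dependence. We will repeat the loops with saline, carbamyl PAF, a PAF receptor antagonist such as WEB 2086, and agonist plus antagonist, measuring TLR4 mRNA and locating it by in situ hybridisation. The antagonist should largely prevent the rise while having little effect alone.

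The result will thus be read as induction of mucosal TLR4 mRNA by luminal PAF, most likely through receptor-driven transcription in the epithelium, and receptor blockade is the experiment to follow.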